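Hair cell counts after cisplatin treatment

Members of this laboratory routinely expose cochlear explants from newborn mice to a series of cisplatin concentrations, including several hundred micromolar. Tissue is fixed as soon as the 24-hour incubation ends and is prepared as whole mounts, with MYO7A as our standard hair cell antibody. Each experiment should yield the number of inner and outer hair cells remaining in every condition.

Fixation immediately after a high dose catches hair cells when MYO7A is unreliable. At 500 μM, expect most to remain but scarcely stain, probably owing to reduced protein synthesis.

1. Counterstain with phalloidin and DAPI, and include anti-cleaved caspase-3, because MYO7A alone cannot separate faded cells from lost ones.
2. Image from the bundles to the supporting cell nuclei and inspect side views, so that apoptosis in the lower layer is not blamed on hair cells.
3. Accept any bundle or cuticular plate with an intact nucleus below, however faint the MYO7A. This is the essential rule, since requiring the marker can turn near-total preservation into apparent near-total loss.
4. List vacant sites as missing and caspase-positive or fragmented cells as dying, because moderate doses cause true death.
5. Give counts per 100 μm of matched regions, apart from intensity, so that number and brightness are never confused.
6. Keep extra explants for one day after drug removal. Nearly complete return of staining with steady counts confirms temporary fading, although it proves neither function nor long-term survival.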